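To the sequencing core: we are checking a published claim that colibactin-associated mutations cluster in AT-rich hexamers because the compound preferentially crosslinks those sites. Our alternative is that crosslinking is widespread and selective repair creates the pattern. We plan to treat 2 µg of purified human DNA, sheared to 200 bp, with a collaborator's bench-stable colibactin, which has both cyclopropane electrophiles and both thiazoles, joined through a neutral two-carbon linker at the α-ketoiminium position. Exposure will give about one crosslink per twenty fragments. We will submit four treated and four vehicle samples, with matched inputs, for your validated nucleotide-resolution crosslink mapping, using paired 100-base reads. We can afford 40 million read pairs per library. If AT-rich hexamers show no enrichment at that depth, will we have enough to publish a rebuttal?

Let's first see whether we would have enough events. With one crosslink per twenty fragments, 40 million read pairs would correspond to about two million crosslinked fragments even without enrichment, before losses. There are only 4,096 hexamers, so a substantial preference should be easy to see across four replicates. That light exposure also makes it unlikely that we would saturate favoured sites and flatten the pattern.

Could the signal disappear during processing? Shearing, amplification and alignment all have composition biases, but matched inputs and vehicle samples address much of that. Colibactin adducts can depurinate and become strand breaks, although a validated mapping method gives us little reason to expect selective loss large enough to erase a strong motif. Purified DNA lacks repair, which is just what we want when asking where damage first forms.

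That leaves the step in which the compound finds its site. It has to settle into the minor groove before its cyclopropanes react with adenines. Our analogue keeps those electrophiles, so it can crosslink, but it replaces the positively charged, hydrogen-bonding α-ketoiminium with a neutral linker. AT-rich tracts have narrow minor grooves with especially negative electrostatic potential, which is a well-established basis for their recognition by cationic ligands. The change that makes our compound stable may therefore also remove what steers it to those tracts. Keeping the thiazoles does not guarantee the preference, and the crosslink yield tells us only that it reacts.

We cannot say that the analogue has lost specificity, but a flat map would fit that explanation just as well as it fits ours. More reads would not separate them, and a flat map would not itself demonstrate selective repair.

So no, we can be confident that this result alone would not support a rebuttal. Before buying the full sequencing run, we should redesign it around native colibactin, exposing the same DNA to live pks-positive E. coli, with an isogenic nonproducer as the control, and mapping the analogue alongside at a similar crosslink frequency. We would have grounds to challenge the claim only if the native crosslinks also lacked AT-rich enrichment.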